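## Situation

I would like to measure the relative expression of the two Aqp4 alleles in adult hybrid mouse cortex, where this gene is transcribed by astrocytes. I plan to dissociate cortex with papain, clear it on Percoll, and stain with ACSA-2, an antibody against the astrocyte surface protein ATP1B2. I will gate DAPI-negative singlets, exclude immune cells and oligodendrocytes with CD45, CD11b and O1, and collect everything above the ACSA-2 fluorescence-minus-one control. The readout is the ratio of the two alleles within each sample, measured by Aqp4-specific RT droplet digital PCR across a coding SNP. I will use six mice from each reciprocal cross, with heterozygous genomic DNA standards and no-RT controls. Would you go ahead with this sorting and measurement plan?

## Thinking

Suppose you find a skewed ratio. What could produce it if astrocytes actually expressed both alleles equally? My first thought is the gate, because collecting everything above the fluorescence-minus-one control will admit some dim cells that are not astrocytes. That would matter for total expression normalised to a housekeeping gene. Here, though, a cell without Aqp4 RNA contributes to neither the numerator nor the denominator, so stray neurons or endothelial cells only dilute the template. I know that ependymal cells also express Aqp4, but an ordinary cortical dissection should leave very few of them.

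Could the antibody itself select an allele? It recognises the product of a different gene, and the astrocytes within an F1 animal share one genotype. Even if it preferred one strain's ATP1B2, that preference would also have to track which Aqp4 allele a cell expresses. Nothing here suggests such a link, and your generous gate leaves little room for selecting on brightness.

Then there is the dissociation. Papain treatment stresses cells and strips off processes, so you will lose some RNA and mostly sample cell bodies. Both alleles go through that together in the same cells. A strain variant could conceivably alter transcript localisation or stability, but that is a remote risk for this question, and I would not redesign around it.

The measurement could also fake a skew if one probe performed better, or pull a real skew towards equality if genomic DNA came through. Your heterozygous DNA provides a known one-to-one standard for the first problem, and the no-RT controls would expose the second. Counting droplets at endpoint also tolerates modest differences in amplification efficiency.

Finally, a strain effect and a parent-of-origin effect look identical in a single cross. Your reciprocal crosses separate them, since the former follows the SNP and the latter switches with the parents. Six mice each way should show whether a substantial imbalance is consistent.

I am fairly confident that the ratio will mean what you intend, so yes, I would go ahead as planned.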